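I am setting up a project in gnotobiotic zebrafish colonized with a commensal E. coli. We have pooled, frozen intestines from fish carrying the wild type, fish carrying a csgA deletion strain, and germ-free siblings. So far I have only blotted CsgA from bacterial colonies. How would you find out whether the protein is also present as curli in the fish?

A CsgA band represents only the subunits freed from fibers, while intact curli stays in the well. In gut tissue, the single formic acid treatment that suits colonies may free almost nothing, so an empty monomer position is ambiguous.

Boil 50 mg of frozen, ground intestine in 500 µL of SDS sample buffer for 10 minutes, pellet it and wash twice with water. Under a hood, add 500 µL of 90% formic acid. Freeze the suspension for an hour at −80°C and dry it for 24 hours in an acid-compatible lyophilizer. Complete that acid, freezing and drying sequence three times in all.

Dissolve the residue in sample buffer, clarify it and load at once without heating. Keep the wells on for transfer. Look for monomer near 15–17 kDa and dimer at double that, and give further rounds to samples that stain only in the well. Your deletion and germ-free groups will reveal nonspecific staining.

The approach rests on limited experience with Salmonella in mice. For fish, first check that signal moves into the bands across equal aliquots given zero, one and three rounds.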